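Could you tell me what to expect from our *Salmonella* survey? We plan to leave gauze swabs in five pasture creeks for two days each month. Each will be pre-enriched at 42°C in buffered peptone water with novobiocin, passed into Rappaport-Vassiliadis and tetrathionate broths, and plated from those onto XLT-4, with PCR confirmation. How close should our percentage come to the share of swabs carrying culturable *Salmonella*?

Consider how a swab gets called negative. You have two tests, but each requires the cells to multiply in an inhibitory liquid. Tests that make the same demand can fail together, and then their agreement adds little. A crystal structure and a computer prediction can both show a protein as extended when in solution it folds back, probably because both settle on the same wrong packing.

Your broths are such a pair. Cells that tolerate neither, possibly because life in water has stressed them, will look absent twice, and PCR on colonies can't recover what never grew. Expect your percentage to be low. You might miss one positive in seven or more, though that figure rests on thin evidence. Recovery can also sag for months, imitating a seasonal decline.

Both broths can miss creek *Salmonella* that grows when the pre-enrichment is streaked straight onto XLT-4, so two negative broths aren't enough to score a swab negative. Keep them, and add that streak on transfer day, starting with your first collection. Incubate at 37°C, read at 24 and 48 hours, and purify and confirm up to three suspect colonies. Count an isolate from any route, and write "not detected" only when the direct plate is negative too.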